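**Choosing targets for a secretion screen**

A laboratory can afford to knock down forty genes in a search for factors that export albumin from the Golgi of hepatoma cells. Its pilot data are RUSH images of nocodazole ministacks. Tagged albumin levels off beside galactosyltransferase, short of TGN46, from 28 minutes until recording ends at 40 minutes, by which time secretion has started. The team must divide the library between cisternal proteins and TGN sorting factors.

Keep the TGN factors until the route is established. A fluorescence centre weights each location by its share of cargo, so one-third at the cis face and two-thirds in the TGN can resemble a trans-Golgi pool. A library based on that appearance could omit the relevant machinery.

Begin by prolonging the pilot to an hour or more, ending when the ER is depleted and the Golgi remains visible. Ask whether albumin moves beyond galactosyltransferase to TGN46. Next, count immunogold by compartment in over 15 oriented stacks fixed during the plateau. Enrichment in both the first cisterna and the TGN reveals a misleading mean. Finally, follow albumin bearing a furin site by immunoblot. Passage predicts mainly full-length protein in lysates and only processed protein in medium. Uncut secreted protein could mean bypass, inefficient cleavage or lysis.

If all three support passage, give TGN factors priority, remembering that the exact budding site requires correlative light and electron microscopy. Evidence is largely from HeLa and is inconsistent across laboratories, so make these checks in the hepatoma line before ordering.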